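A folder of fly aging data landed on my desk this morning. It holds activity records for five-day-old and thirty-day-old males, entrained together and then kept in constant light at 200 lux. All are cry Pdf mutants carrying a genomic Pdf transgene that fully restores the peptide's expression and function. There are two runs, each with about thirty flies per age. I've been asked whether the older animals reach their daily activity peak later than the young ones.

The genotype makes me pause, because flies with neither CRY nor PDF signaling can look late under dim constant light and early under bright light. That would require several intensities. But the transgene restores PDF in both age groups, making these effectively cry single mutants, whose phase barely responds to brightness.

The 200 lux records will do. I'll fit day-two peaks, subtract the young circular mean from the old, wrap with ((difference + 12) mod 24) − 12, and bootstrap flies within each run. Then I'll report the age difference alongside the periods.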